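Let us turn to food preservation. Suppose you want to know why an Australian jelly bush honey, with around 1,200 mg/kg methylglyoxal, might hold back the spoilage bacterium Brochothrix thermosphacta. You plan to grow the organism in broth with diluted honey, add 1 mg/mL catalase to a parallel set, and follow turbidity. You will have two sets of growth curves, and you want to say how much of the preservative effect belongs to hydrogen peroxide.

Those curves arise because inhibitors postpone growth, and anything that relieves inhibition brings the rise forward. Catalase does that by destroying peroxide. But at your dose it also usually shortens the delay from reagent methylglyoxal, or MGO, so the shift could give peroxide too much credit. We know this from standard laboratory bacteria in rich broth. For your spoilage organism it is something to check, and within real honey the question remains open.

So make up MGO to match every dilution, at 12 mg/L for each 1% w/v of this honey. Grow replicates with and without catalase, keeping your untreated, sugar-only and enzyme-only controls. Confirm that your doses give a measurable delay, then compare times to 10% of maximal absorbance.

The time catalase saves in honey is your upper estimate. Does it also save time in MGO, beyond the scatter? If so, take that away for a lower estimate, going no lower than zero. You are assuming that delays add and that the reagent represents honey's MGO, so this is a starting correction without validation. Put the range and the MGO rescue together in your report.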